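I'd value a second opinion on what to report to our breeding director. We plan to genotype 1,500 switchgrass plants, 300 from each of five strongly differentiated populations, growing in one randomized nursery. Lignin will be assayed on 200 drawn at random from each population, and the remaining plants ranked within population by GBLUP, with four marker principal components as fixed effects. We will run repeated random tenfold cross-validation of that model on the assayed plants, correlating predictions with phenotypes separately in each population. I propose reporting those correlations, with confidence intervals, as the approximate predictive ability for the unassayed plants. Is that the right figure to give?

The figure should describe how well unassayed plants can be ranked within their own population. With strongly differentiated material, the obvious danger is that differences between population means inflate the correlation. Calculating it separately in each population removes that contribution. The four principal components will mostly absorb the contrasts among the five populations, and any signal they carry within a population is equally available in the real prediction.

Relatives shared between training and validation folds could flatter a prediction intended for new families. Here, though, the 200 assayed plants are a random draw from each 300, so the remaining 100 have the same expected relationships to the training set as a withheld fold does. Random sampling also avoids a selected range of lignin values, and the randomized nursery makes systematic confounding of ancestry with field position unlikely.

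Each fold trains on 900 plants while the final model uses 1,000, so the estimate should be slightly conservative. Assay noise lowers the correlation relative to accuracy for breeding values, but predictive ability properly means correlation with phenotype, so the label is correct. Repeating the folds adds no new plants, which means the intervals should reflect 200 individuals per population, roughly plus or minus 0.1 for a moderate correlation, and not merely the spread among repeats.

Yes, with high confidence, these are the right figures to give the director as the approximate predictive ability for the unassayed plants in this nursery.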